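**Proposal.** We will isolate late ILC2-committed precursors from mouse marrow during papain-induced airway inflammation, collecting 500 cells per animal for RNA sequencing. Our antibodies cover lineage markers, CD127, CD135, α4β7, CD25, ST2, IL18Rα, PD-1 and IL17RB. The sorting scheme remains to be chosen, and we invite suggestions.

**Review.** The target is transitional, so it may lack its family's customary markers. Cutoffs drawn around typical members then remove it selectively. Genome modellers meet this when they discard infrequent DNA contacts and consequently misplace whole chromosomes. Here the tempting cutoff is α4β7 positivity, which could leave you sequencing an unrepresentative bright minority.

In resting marrow, α4β7 falls as IL17RB rises, while IL18Rα outlasts commitment. Start with Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺ cells, recording α4β7 without selecting on it. Inflammation may alter these markers, so backgate in treated and untreated mice to see what an α4β7 gate would cost. Before sequencing, check that the fraction lacks T-bet and RORγt and yields mostly ILC2s in culture.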